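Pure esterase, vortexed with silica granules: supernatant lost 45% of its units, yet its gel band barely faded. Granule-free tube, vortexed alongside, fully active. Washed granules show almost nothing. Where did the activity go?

Most likely the missing activity is still in the supernatant as inactivated enzyme. A gel counts dead and live protein alike, so an almost unchanged band and nearly inactive granules suggest that little stayed bound. Your control clears vortexing alone, but not vortexing with silica, where repeated surface contact and grinding may unfold protein and release it again.

Two other possibilities are worth checking. The granules may have shifted the pH or leached an inhibitor. Alternatively, vortexing may have made fines that carry adsorbed, poorly active enzyme into your supernatant sample, where SDS releases it onto the gel.

To separate these, vortex granules in buffer alone, spin hard, check the pH, and add fresh enzyme to that liquid. Lost activity there calls for prewashed granules and stronger buffer. Also spin your original supernatant hard and rerun the gel, including any pellet. Protein in the pellet means fines or aggregates. Fewer units per mg of protein in the cleared liquid than in your starting solution indicates inactivation in solution. Meanwhile, compare gentle end-over-end mixing with vortexing, using the same amount of granules.

For the next loading, use washed, buffer-equilibrated granules and slow rotation, and measure protein quantitatively, since gels can hide modest losses. If gentle contact still inactivates the enzyme, or nothing binds, switch to amino-functionalized silica or an agarose support. Judge success by activity on the washed solid, and calculate yield from the protein missing from the supernatant and washes, because that 45% counts inactivated enzyme as bound.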